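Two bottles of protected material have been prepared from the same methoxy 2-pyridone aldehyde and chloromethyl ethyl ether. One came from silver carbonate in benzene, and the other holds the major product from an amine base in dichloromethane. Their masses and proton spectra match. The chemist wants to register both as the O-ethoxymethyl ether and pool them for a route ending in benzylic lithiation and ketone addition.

Registering them now could give two bottles of N-isomer the wrong label. The reasoning runs as follows.

1. A pyridone can attack through either heteroatom. Both products have the same formula and can show a singlet near 5.7 ppm, so agreement between bottles does not locate the group.
2. The silver rule comes from ordinary halides. Chloromethyl ethers have oxocarbenium character, which might explain why silver and less polar media can instead favour nitrogen. The cause is unproven and the scope uncertain.
3. Attachment must therefore be measured. Two oxygen neighbours put a methylene carbon near 91 ppm, whereas one oxygen and one nitrogen put it around 71–78 ppm.
4. The distinction matters because the N-isomer may colour normally with LDA yet leave the ketone untouched.

It follows that the lower shift calls for a new preparation in a polar solvent. Combine pyridone (0.3 M in dry DMF), DIPEA (2 equivalents) and chloromethyl ethyl ether (3 equivalents, with carcinogen precautions) for 3 hours at room temperature. Anticipate roughly 4:1 O:N, check the crude after aqueous workup, and separate on silica.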